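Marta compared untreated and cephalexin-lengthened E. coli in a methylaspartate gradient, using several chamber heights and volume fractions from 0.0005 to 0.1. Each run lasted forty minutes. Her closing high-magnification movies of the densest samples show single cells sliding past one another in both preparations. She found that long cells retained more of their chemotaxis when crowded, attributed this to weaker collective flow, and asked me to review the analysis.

Marta can keep her strain and her comparison. Such experiments become ambiguous when cephalexin elongation increases aggregation through Antigen 43, in which case both lengths need repeating in a validated Δflu background. Her cells, however, remained separate at the highest density and latest time, where sticking would be most evident. A deletion would solve nothing here.

The usual analysis therefore applies, in this order.

1. Confirm the gradient with a dye, and take the volume fraction from the region actually filmed. Migration makes the loading density unreliable.
2. Transform each velocity field into Fourier space and compute E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩). Here q is the wavenumber, ṽ is the transformed velocity and A is the field area.
3. Read the peak position q* at high density. Report π/q* as vortex size, and subtract the dilute E(q*) to obtain the collective amplitude.
4. Obtain the swimming speed v₀ at every density, because it can change twofold. If she uses differential dynamic microscopy, the long cells require the low-q plateau, as higher q makes them seem too slow.
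5. Calculate the chemotactic coefficient as drift/(motile fraction × v₀²). Divide each series by its own dilute value, so that any advantage long cells have in isolation is removed.
6. Compare lengths at equal volume fraction and chamber height, then graph the normalized coefficient against collective amplitude.

If both lengths fall on one curve, that supports her explanation that length acts through collective flow. The likely mechanism is that the flow turns cells and disrupts their sensing, although support for this is qualitative and comes from simulations. She should also look at whether the difference shrinks in her shallowest chambers, and should avoid extending the claim to very long filaments or surface swarms. I recommend proceeding with the existing recordings.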